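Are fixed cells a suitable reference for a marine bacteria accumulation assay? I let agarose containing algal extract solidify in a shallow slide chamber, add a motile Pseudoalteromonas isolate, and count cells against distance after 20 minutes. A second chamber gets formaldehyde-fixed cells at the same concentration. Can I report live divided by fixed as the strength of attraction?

Use live swimmers around an extract-free plug as your reference. Fixed cells may leave an empty band beside the gel, then rise to a plateau, so dividing by them exaggerates attraction. Loading probably leaves a stagnant layer that only swimmers cross quickly.

At matched times, count in 10 µm bands from the gel edge, normalize each profile to its plateau, and divide extract by blank.

This gap is documented for E. coli in one setup, so check whether your fixed cells leave it immediately around a blank plug.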